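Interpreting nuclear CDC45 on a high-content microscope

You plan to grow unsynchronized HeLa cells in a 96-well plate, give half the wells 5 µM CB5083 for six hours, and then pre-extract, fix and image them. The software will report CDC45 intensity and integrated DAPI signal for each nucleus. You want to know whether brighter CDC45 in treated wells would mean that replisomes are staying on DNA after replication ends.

Label spare wells with 10 µM EdU for 20 minutes, washing before you add drug or vehicle. Fix at zero, six and about eight hours. For undivided EdU-positive nuclei, calculate (mean integrated DAPI − G1 peak)/(G2 peak − G1 peak), and compare its rise between conditions.

DAPI histograms alone will look normal at six hours, although CB5083 lowers DNA synthesis and greatly delays S phase. Expect treated nuclei to lag, with stalled forks probably holding some CDC45. Report the lag alongside the staining, and do not assign the whole increase to failed unloading.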